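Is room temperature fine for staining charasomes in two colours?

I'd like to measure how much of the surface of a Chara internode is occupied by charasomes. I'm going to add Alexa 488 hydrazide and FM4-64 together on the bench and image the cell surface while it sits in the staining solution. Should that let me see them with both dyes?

Yes. Loading conditions become a concern when you compare these dyes inside Chara endosomes, where a short warm pulse leaves many Alexa spots without visible FM4-64. That job needs the longer protocol of 45 minutes on ice and roughly 40 minutes of warm chase.

Charasomes, though, are plasma membrane folds open to the outside. Both dyes reach them without endocytosis, so the endosome problem does not apply. Stain at room temperature, leave the cell in the solution, focus on its surface and measure the area as you intended.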